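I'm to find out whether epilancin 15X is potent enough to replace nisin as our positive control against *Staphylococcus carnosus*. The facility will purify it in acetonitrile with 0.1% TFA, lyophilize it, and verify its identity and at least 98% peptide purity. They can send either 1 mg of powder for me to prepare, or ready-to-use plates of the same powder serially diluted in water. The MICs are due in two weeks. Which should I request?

Contamination with other peptides would be the obvious concern, but the purity specification deals with that for both options.

What separates them is whether I can still change the material between purification and testing. A purity figure for the main compound says nothing about the ions that accompany it, and those can survive drying and affect the activity measured. Ready-made dilutions commit me to whatever the purification left.

Here that means trifluoroacetate, paired with the peptide's many basic groups. At micromolar levels it shouldn't bother the bacteria. However, epilancin 15X gives distinctly higher MICs when it is left in. I couldn't have deduced that, and the reason isn't known. With the prepared plates I would underrate the peptide, and might reject it as a control for no good reason.

I'll request the powder, so that I can get the trifluoroacetate out first. I'll dissolve it in 3 mL of 2 mM HCl, freeze it in liquid nitrogen, and lyophilize overnight to dryness, for a minimum of three cycles. Setting aside five days still leaves time for the assays. Only the final chloride salt goes into sterile water. I'll measure that solution's concentration instead of trusting the weight on the label, and then make my own twofold series to run beside nisin.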